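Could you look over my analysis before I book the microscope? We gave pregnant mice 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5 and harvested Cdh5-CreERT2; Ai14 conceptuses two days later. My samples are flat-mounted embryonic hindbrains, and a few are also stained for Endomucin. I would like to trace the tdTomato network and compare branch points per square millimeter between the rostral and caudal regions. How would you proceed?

Go ahead and trace the red network as vasculature. This driver and pulse cause trouble in the placental labyrinth, where sinusoidal giant cells and the first syncytiotrophoblast layer are labeled and make maternal blood spaces resemble fetal vessels. Your samples are hindbrains, which contain no trophoblast, so the ordinary analysis applies.

1. Collect confocal stacks through the subventricular plexus, using matched depths and settings in both regions.
2. In the costained samples, divide the vessel length positive for both tdTomato and Endomucin by the total Endomucin-positive length. High, similar coverage in both regions shows that gaps in recombination will not distort the comparison.
3. Segment continuous red tubes and exclude isolated cells, as you normally would with a driver that also labels blood progeny.
4. Skeletonize the mask, check a few fields by eye, and divide the number of junctions by the area sampled.
5. Average the fields within each region, then compare regions as paired measurements from each embryo, accounting for litter.

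You can report the result as vascular branch density.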